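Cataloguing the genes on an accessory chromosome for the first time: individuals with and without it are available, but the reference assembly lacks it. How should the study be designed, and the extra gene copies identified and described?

I would assemble a carrier with long reads and use replicated short-read comparisons to identify its accessory contigs. Aim for 30 to 40x HiFi, ideally with Hi-C, plus 20 to 30x PCR-free reads from five to ten individuals of each type, matched for population and sex. Confirm status cytologically, and check that your tissue retains the chromosome, since some are lost from somatic cells.

Assemble with hifiasm and avoid purging duplicates, which can discard the very copies you want. Assign contigs using both carrier-specific k-mers and depth, then mask repeats and annotate with RNA-seq and protein homology. Compare each gene with its counterpart on the standard chromosomes, exon by exon, because many will be fragments.

For each, report the parent gene, copy number per accessory chromosome, completeness, divergence, reading frame and introns, whose absence from the assembled copy suggests a retrocopy. Exon-only excess in short-read depth is not enough, because complete copies look the same when their introns are too divergent to align. Check such genes in the long reads, adding a separate splice-aware pass with GMAP, since standard genomic alignment can miss true retrocopies. Claim expression only from reads carrying copy-specific variants, and list transposon genes separately. Validate a subset by PCR in additional individuals, with FISH for large or tandem targets.

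If long reads are unaffordable, map both groups to the existing reference and look for increased depth with carrier-specific alleles, accepting that you will miss novel sequence. Call retrocopies only with carrier-specific exon-to-exon joins. Flow sorting or microdissection is useful when the chromosome is physically distinctive but its contigs remain ambiguous.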